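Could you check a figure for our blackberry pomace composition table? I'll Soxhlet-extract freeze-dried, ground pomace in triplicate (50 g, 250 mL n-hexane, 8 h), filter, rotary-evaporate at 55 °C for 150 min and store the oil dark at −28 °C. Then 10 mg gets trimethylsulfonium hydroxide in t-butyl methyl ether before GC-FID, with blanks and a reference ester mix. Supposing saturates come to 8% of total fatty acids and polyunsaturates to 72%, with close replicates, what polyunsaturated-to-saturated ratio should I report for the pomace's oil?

Let's follow a linoleate chain and see whether oxygen gets to it before we do. It starts in dry, ground seed, where enzymes can do little. It dissolves into hexane, siphons down and spends up to eight hours near 69 °C. That sounds harsh, but boiling strips out oxygen, vapour blankets the liquid, and the seed's tocopherols travel with it, intercepting radicals. Next come a brief exposure to air on the filter, 150 minutes at 55 °C under vacuum, and a cold, dark wait where reactions crawl. Finally, we methylate it and sweep it through the GC in oxygen-free gas, very probably with both double bonds intact.

How much damage would matter? To pull a true ratio of 10 down to 9, we would have to destroy a tenth of the polyunsaturates. Close replicates wouldn't reveal that shared loss, but it would mean a badly rancid oil. Even a peroxide value of 20 meq/kg represents only roughly 0.4% of those chains, shifting our ratio by about 0.04.

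So we divide 72 by 8 and report a polyunsaturated-to-saturated ratio of 9.0 for the hexane-extracted pomace oil.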